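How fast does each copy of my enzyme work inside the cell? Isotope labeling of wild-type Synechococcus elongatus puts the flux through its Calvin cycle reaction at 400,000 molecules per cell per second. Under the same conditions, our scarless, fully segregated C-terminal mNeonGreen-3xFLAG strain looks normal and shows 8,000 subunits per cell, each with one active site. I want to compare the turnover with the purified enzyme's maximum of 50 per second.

The natural first move is to divide 400,000 by 8,000, get 50 per second and declare the enzyme saturated. However, your flux comes from wild type, and this tag tends to halve protein abundance in S. elongatus, Calvin cycle enzymes included. Use 8,000/0.5 = 16,000 wild-type sites. Turnover becomes about 25 per second, or half of capacity. Evidence for that factor is limited, so before claiming spare capacity, measure the tagged-to-wild-type ratio by mass spectrometry of matched lysates and substitute it for 0.5.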